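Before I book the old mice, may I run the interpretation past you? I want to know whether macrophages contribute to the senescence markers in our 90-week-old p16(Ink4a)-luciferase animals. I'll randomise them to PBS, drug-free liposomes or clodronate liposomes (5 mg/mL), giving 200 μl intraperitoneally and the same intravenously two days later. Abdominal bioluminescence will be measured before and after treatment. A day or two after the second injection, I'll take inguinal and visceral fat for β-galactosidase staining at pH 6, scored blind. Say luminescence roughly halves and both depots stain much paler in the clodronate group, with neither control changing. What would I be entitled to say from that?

The useful comparison is clodronate against drug-free liposomes, since those groups share age, injections, lipid load and handling. Each mouse's own baseline also removes much of the variation in pigmentation and tissue depth. What remains is whatever the encapsulated drug does, so the question is whether it could lower both readouts without acting through macrophages.

One possibility is that senescent stromal cells ingest the liposomes and die. To explain your result, they would have to take up lethal amounts and account for most of the lost signal. That is unlikely, because macrophages ingest these particles far more avidly, and released clodronate crosses membranes poorly and clears quickly. Minor stromal uptake would not overturn the conclusion.

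Another is that clodronate causes peritoneal inflammation or fluid accumulation that changes luciferin delivery or light transmission. This would not cancel against either control, but it would need to be substantial to halve the signal, and it could not explain paler staining in excised fat. With the groups stained together for the same time, agreement between these different readouts makes an imaging artefact a poor explanation.

You would be entitled to say that clodronate-sensitive phagocytes, most likely macrophages, contribute substantially to the abdominal p16 reporter signal and to pH 6 β-galactosidase staining in both depots of these old mice. F4/80 staining of the same fat would confirm depletion and support naming the cells. The result would not show that those macrophages are senescent, since they can express both markers without it, or that they themselves emit exactly half the light, since depletion may be incomplete and may affect neighbouring cells. The design answers the question you asked, and I would book the mice.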